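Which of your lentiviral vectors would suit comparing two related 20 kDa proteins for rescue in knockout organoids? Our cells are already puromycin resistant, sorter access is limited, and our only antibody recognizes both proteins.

I don't have a vector catalogue of my own, but I'd choose a third generation lentiviral backbone with EF1α driving your cDNA, followed by an IRES and blasticidin resistance. That avoids both puromycin and sorting, and an IRES leaves no 2A remnant on your small proteins.

Put each protein, untagged, into the same backbone and make separate lines alongside an empty vector control. Your shared antibody is enough if the control blots clean, although it may not bind both proteins equally.

I'd change that design in these cases:

- If the relative is expressed endogenously, or you need to prove equal levels, add the same single HA tag to both, away from any targeting or lipidation signals. If the tagged relative fails to rescue, retest it untagged before calling the proteins different, since a tag can spare a protein's usual function yet stop it substituting for another.
- If constant expression disturbs growth or differentiation, use a doxycycline inducible vector, such as a blasticidin version of pCW57.
- If your Cas9 construct already brought in blasticidin resistance, use hygromycin.

Run a kill curve first, around 2 to 15 µg/ml blasticidin. Spinoculate single cells or small clusters at 600 g for an hour at 32 °C with 10 µM Y-27632, aiming for roughly 30% transduction. Start selection two or three days later and continue until untransduced controls die. Compare two or three independent pools per construct so that integration effects average out.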